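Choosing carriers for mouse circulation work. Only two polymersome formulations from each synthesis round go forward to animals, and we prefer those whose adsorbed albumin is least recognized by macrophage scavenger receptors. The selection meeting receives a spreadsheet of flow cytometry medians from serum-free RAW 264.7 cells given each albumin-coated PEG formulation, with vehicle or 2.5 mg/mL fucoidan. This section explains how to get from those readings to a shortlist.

Do not shortlist a formulation until its uncoated version has been tested with fucoidan too. This dose can raise polymersome uptake independently of protein, so picking the smallest inhibition may advance a carrier whose recognition was masked.

1. Run coated and uncoated versions together, with and without fucoidan, on washed cells without serum. Each surface needs its own baseline, because no general correction exists.
2. Titrate to saturation, because weaker doses can miss inhibition.
3. Calculate R = fucoidan median / vehicle median per biological replicate, after subtracting cell-only background, which otherwise pulls ratios toward one.
4. Test the coating-by-fucoidan interaction on log values. Favor candidates whose two versions rise alike, and flag those whose coated version stays level or drops while the uncoated rises, since their albumin may be recognized.
5. Avoid fine rankings by R(coated)/R(uncoated), because it assumes equal enhancement.
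6. Check viability and surface SR-A1, and confirm with a blocking antibody before committing animals. Evidence for the enhancement is limited, and behavior in serum may differ.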